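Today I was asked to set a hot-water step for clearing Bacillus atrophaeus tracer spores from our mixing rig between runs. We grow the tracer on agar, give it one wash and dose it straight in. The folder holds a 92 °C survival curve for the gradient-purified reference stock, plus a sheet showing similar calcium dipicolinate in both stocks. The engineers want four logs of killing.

I cannot borrow that curve. Barely washed Bacillus spores, particularly agar-grown ones, tend to outlast their purified counterparts in hot water, and agreement in dipicolinate, core water or germination does not rule that out. The evidence comes from other Bacillus species, so I will check ours directly. I'll heat the once-washed tracer in rig water at 92 °C, count survivors at intervals, and find when counts have fallen ten-thousandfold. After repeating with another harvest, I'll take the longer time, allow for warm-up and batch variation, and verify at the rig's coldest spot.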